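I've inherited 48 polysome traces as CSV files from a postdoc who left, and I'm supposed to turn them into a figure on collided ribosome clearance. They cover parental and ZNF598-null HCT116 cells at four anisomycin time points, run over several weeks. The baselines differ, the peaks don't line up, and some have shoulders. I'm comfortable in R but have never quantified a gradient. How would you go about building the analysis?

Start by finding out whether the lysates were nuclease-digested, because that decides what you measure. In digested samples, surviving disomes and trisomes estimate collisions. In undigested traces, quantify polysomes, 60S and 80S, since ZNF598-dependent disassembly shifts polysomes into both peaks. The null should keep polysomes higher and 60S and 80S lower. This readout is indirect and may differ in HCT116, so check that all three agree and that untreated profiles are similar. Check also whether the times follow drug addition or washout, since continuous treatment mixes formation with clearance.

Build a sample sheet with genotype, time, replicate and run date, and plot everything raw, faceted by date. Exclude bubbles and clipped peaks by rules set blind to genotype. Subtract a matching blank if one exists, or otherwise a simple baseline anchored in ribosome-free regions. Flexible baseline fits eat real polysome signal.

Align on the 80S and another clear peak with a linear shift and stretch, using approx() for a common grid. Integrate between consistent valley boundaries on the original axis, as stretching changes areas, and divide by total ribosomal area. Separate shoulders by a fixed rule and report them on their own. They may be incomplete digestion or halfmers (an extra 40S), which anisomycin produces even without ZNF598, so they don't measure clearance.

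For each measure, fit log(fraction) ~ genotype * time + (1 | run) in lme4, with time as a factor. The interaction tests whether the time courses differ. If the genotypes were always run on separate days, batch remains confounded.

Show representative overlays beside each measure's change from that genotype's untreated level, with every replicate plotted, and confirm that the result survives slightly shifted baselines and boundaries.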